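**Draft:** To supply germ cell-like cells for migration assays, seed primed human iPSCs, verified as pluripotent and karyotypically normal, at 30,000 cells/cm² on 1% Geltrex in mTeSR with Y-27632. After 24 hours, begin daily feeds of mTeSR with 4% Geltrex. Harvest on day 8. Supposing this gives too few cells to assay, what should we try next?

**Comments:** A deteriorated stock would be most people's first suspect, but yours is verified. I would look instead at the pause before induction. If cells become committed early, a late cue may send them elsewhere, and adjusting other conditions need not bring them back.

Here the late cue is the overlay. Started at 24 hours, it makes epiblast-like or amniotic cysts without germ cell-like cells. Changing density between 20,000 and 50,000 cells/cm² or adding a gel bed up to 100 µm thick won't rescue it, so you could lose weeks there. Started at about 2 hours, it makes germ cell-like cells beside amnion-like ones, although the reason is unknown. Amend the draft as follows.

1. Seed as written, and note the time.
2. At 2 hours, gently change to mTeSR containing cold-mixed 4% Geltrex and 10 µM Y-27632.
3. At 24 hours after seeding, begin daily overlays without Y-27632.
4. On day 3, check a spare well for a few percent of cells co-expressing TFAP2C, SOX17 and NANOG.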